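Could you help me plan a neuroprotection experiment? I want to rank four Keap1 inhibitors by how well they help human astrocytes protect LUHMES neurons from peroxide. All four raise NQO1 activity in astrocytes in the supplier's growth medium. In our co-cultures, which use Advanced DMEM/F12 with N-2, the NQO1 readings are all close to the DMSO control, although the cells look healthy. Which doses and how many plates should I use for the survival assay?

Your DMSO wells may already have near-maximal Nrf2 activity, because Advanced DMEM/F12 medium can itself activate astrocytes. Keap1 inhibitors would then add essentially nothing, making your ranking uninformative however many plates you ran. Before removing supplements, try Neurobasal/B-27. Compare it with growth medium and your present medium on astrocytes alone, measuring NQO1 after 30 hours with DMSO or 40 µM dimethyl fumarate. Look for a baseline near that in growth medium, with induction intact. This alternative is unproven in co-culture, so verify differentiation and induction there. Then pilot doses and survival to set plate numbers.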